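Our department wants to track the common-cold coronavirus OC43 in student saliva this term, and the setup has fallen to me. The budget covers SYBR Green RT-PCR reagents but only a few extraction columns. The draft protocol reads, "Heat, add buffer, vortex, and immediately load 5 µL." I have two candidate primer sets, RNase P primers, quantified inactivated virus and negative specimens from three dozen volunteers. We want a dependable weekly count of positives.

What catches my eye is "vortex, and immediately load" in a protocol with no extraction. That carries saliva particulates into the well, where they probably inhibit the reaction. The threshold cycle (Ct) can slip by several cycles, enough to lose a clear positive.

Here is how I'll handle each tube.

1. I'll heat it at 95 °C for 30 minutes, cool it closed, add an equal volume of 2× TBE-Tween and finish mixing.
2. I'll leave it upright at room temperature for at least five minutes. I would substitute a brief spin only after validating it.
3. I'll draw 5 µL of upper liquid, clear of the sediment, into 15 µL of master mix.
4. I won't vortex, flick or pipette-mix between wells. Disturbed sediment must settle again.

The support for this is narrow, comes from SARS-CoV-2 and is not consistent across labs, so I need my own check. I'll set the cutoff from my standard curve and detection limit. Before heating, I'll spike each volunteer's saliva at about a million genome copies per mL, without pooling, which would hide donor differences. I'll run mixed and settled replicates and compare detection rates and delay, which is observed Ct minus expected Ct. At full efficiency, apparent fold loss equals 2 raised to the delay, so five cycles means 32-fold. Both primer sets need this test, because success on purified RNA does not guarantee success in saliva.

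Settling won't save everything. I should allow for missing perhaps one spiked sample in ten, and possibly more real infections. RNase P can amplify normally in those failures, and appearance won't identify them. A separately spiked aliquot is a more direct check for interference. If it fails, or I suspect infection despite a negative, I'll use one of my columns or request a swab. Extra dilution or heating is too unreliable to count on.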